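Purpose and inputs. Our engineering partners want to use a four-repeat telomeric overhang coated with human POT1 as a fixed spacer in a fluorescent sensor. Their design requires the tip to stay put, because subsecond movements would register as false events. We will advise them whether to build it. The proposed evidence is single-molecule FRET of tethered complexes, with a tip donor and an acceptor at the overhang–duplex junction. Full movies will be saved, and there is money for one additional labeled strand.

The natural first analysis would pool all molecules and approve the spacer if they formed one stable low peak. That test would pass a moving complex. Human POT1 on four repeats produces just such a peak while over half the molecules fluctuate, typically in spikes shorter than a second. Our recommendation will therefore rest on individual traces.

1. We will wash out free POT1 and record the junction construct at 100 ms per frame. In a few hundred traces, we will score events in which donor and acceptor intensities change in opposite directions, and report the fraction of molecules showing them.

2. We will establish whether the protein remains bound. The controls are bare DNA, a 1–50 nM titration with free POT1 present, and a 30-minute challenge with ten-fold excess competitor DNA. Fluctuations independent of concentration, with a persistent bound signal, will count as motion within the complex. Other outcomes will leave binding and unbinding as a possible source.

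3. We will spend the remaining money on an acceptor 4.5 base pairs inside the duplex, keeping the tip donor. In this system that roughly doubles the largest upward swings, so junction data alone would understate the signal disturbance possible. We will not use 7.5 base pairs, which gives no wider range than the junction.

4. We will repeat the scoring and controls on the new construct. Each swing will be calculated as peak FRET minus that construct's own bound baseline, because the baseline changes with placement.

5. We will supply swings in FRET units. Closer approach of the tip is the likely but unconfirmed reason for the larger signal, so any figure in nanometers will require a dye swap or anisotropy measurement first.

If both constructs are quiet, we will report only that these labels detected no motion at 100 ms. If the traces show fluctuations with POT1 retained, we will advise choosing another spacer.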